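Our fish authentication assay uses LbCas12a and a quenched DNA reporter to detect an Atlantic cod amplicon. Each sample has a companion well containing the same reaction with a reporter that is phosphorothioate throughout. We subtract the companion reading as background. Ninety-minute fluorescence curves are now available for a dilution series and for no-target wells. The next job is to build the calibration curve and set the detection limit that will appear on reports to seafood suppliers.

Replace the companion reporter with one carrying locked nucleic acid (LNA) at every nucleotide, and validate it before calculating a limit. Activated LbCas12a still cuts fully phosphorothioate and fully 2′-O-methyl reporters. Their fluorescence rises with target, so subtracting it removes real signal, flattens the calibration and can make the detection limit look worse than it is.

1. Order the LNA reporter with the assay's dye and quencher, leaving no DNA positions. Partial substitution only slows cutting or steers it to particular sites.
2. Combine 50 nM LbCas12a, 50 nM guide and 20 nM cod target at 37 °C. Strong activation exposes leaks that a dilute standard could hide.
3. Follow the LNA, phosphorothioate and plain DNA reporters separately at 200 nM, with and without target, for well over ninety minutes. Protection must outlast the assay, and each reporter needs its own baseline.
4. Estimate the cleaved fraction as (F − F0)/(Fmax − F0) to put them on one scale. F is the signal with target, F0 is the same reporter without target, and Fmax is equimolar, fully digested DNA reporter with matching labels. Accept a control only if it stays within noise of zero while plain DNA rises strongly.
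5. Run a time course with 500 nM reporter, stopping aliquots at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, require a persistent full-length band without shorter products. This checks the strand directly.
6. Repeat the dilution series and blanks with the accepted control, and derive the limit from those data. The old subtraction cannot be repaired with a standard factor, because no general leak rate is established.

Evidence for LNA protection covers only a few short strands, and results differ among laboratories. Do these checks locally, and repeat them for crude fish extracts, other Cas enzymes, or longer or structured reporters.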